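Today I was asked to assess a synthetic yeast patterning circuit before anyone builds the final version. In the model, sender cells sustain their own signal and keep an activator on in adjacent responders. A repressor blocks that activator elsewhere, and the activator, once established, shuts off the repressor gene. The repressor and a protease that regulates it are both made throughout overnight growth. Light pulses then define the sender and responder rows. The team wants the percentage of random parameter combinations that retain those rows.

What is in a cell when the light goes off? It has been making repressor and protease all night. If I seed the rows and zero the rest, I invent a period with no repression. Signal could flip extra cells into responders, which would then silence their repressor for good. I would be rejecting sound designs over an event that the yeast never experience. Jittering the zeros would leave that gap intact.

So the main job is to compute the overnight background separately for each combination.

First, I'll confirm from our expression measurements that both transcripts and both proteins are present. Anything truly absent, or whose induction we are testing, gets no head start.

Next, I'll isolate those four equations in one cell, with signal and activator at zero, and solve for vanishing derivatives. A root finder is safer than integrating, in case the loop oscillates. Several initial guesses will help me check for a second solution.

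I'll copy these levels into every cell outside the responder row, senders included. In responders, the species that the activator shuts off start at zero. Then I'll set the sender and responder transcripts and proteins to their scaled maximum of 1 in their own rows, leaving the remainder at zero. I could also solve the signal's transport and decay balance with production held on, but that is probably a minor refinement.

As a check, I'll compare steady levels with the half-maximal constants. Signal must exceed the self-activation constant in senders, stay below it in their neighbors after imports, and exceed the activator's induction constant in responders. Repressor must exceed its repression constant wherever activator is absent. Lots of combinations passing these tests yet losing the rows would point back to my starting state.

I have no evidence yet for the size of the effect in this circuit. I'll run blank and equilibrated starts on the same combinations and give the team both percentages, noting that steady state is an approximation and that a closer start is an easier test.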